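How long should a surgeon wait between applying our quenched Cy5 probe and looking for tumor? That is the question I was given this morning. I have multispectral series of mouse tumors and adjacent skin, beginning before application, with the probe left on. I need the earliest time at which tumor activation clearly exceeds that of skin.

Early light may come largely from intact probe, which dilutes contrast and changes too much for baseline subtraction. I will give it its own spectrum, taken from freshly treated skin, and take activated probe from tumor at its peak, subtracting autofluorescence from both. After nonnegative unmixing with these plus tissue and stage, I will read the waiting time from the activated curves alone. Support for a spectral shift is thin, so the normalized references must differ beyond replicate scatter. Otherwise I will use one spectrum, baseline subtraction and an inhibitor control.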